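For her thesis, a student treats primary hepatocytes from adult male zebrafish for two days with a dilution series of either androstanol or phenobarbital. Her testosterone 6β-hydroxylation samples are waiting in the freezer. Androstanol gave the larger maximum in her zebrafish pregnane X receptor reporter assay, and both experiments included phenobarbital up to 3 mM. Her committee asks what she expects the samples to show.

**What can her reporter predict?**

It roughly predicts effective concentrations, which are tens of micromolar for androstanol and around millimolar for phenobarbital. It can misrank maximal induction.

**Which compound should she expect to give more activity?**

Phenobarbital may give about double, although fish lack the constitutive androstane receptor. Hepatocytes possibly metabolize the steroid away. The evidence is sparse, and that explanation is untested.

**How should she settle it?**

She should fit Hill curves to the hepatocyte rates and rank their maxima separately from potency. If androstanol lags, she should repeat the exposure with replenishment.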